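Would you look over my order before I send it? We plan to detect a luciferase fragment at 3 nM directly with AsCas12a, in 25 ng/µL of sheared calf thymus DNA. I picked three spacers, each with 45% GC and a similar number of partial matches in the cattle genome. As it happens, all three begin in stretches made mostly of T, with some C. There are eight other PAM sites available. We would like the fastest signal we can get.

Those T-heavy beginnings will become uracil-rich seeds in your guide RNAs. Pyrimidine-rich seeds, and uracil-rich ones in particular, tend to be the most delayed by unrelated DNA. Your 45% figure conceals this because it averages over the entire spacer. The match counts offer little reassurance either, since guides facing equally frequent decoys can differ severalfold in slowdown.

Hold the order and examine the other eight sites. For each, tally the first eight bases after the PAM as they will appear in the guide. Aim for at least five or so purines, then as little GC as possible, which in practice means plenty of adenine. Such seeds tend to be the least affected. Be wary of any that match an abundant cattle repeat.

Order two of these and one original, because the rule draws on few guides, mainly in synthetic DNA, and does have exceptions. Measure triplicates with and without thymus DNA, subtracting no-target signals. Dividing the half-plateau time with DNA by that without shows robustness, but choose the guide that is quickest with DNA present.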